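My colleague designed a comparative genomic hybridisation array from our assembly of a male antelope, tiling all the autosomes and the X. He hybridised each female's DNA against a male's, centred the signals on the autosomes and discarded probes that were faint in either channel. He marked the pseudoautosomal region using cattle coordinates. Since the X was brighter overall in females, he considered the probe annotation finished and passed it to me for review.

The annotation is not ready, chiefly because of the faint-probe filter. A probe that is bright in males and at background in females may be detecting Y. Our assembly names no Y, yet long stretches of it could lie within the X or an autosome. His filter would delete that evidence, and neither the overall X signal nor the cattle boundary would expose the error.

He should restore those probes and plot the local female:male ratio along each chromosome. Ideally it is two for X-specific DNA, one for autosomal or pseudoautosomal DNA, and zero for Y.

Background and cross-hybridisation compress array ratios, so he should assign linkage with genomic reads from a few animals per sex, scaled to autosomal depth with zeros retained. Windows where females have under roughly 30% of male depth are Y candidates. He should confirm them by male-specific PCR, with Sry as a control, and remove them from the X and autosomal probe sets. Blocks that are consistently faint in females merit PCR regardless, since genuine Y sometimes exceeds that depth limit.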